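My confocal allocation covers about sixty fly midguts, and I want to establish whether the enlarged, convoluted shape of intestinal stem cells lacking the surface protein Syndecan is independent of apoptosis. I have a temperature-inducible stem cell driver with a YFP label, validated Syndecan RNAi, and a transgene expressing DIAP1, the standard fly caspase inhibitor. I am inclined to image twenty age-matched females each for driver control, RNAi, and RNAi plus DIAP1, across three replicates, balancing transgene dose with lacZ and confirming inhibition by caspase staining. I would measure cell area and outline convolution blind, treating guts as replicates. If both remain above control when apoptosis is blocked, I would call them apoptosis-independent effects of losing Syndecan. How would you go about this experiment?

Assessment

A caspase inhibitor changes which cells are left to be measured, so I need to think about who ends up in the YFP population. In the driver control, cells that start to die are cleared and never reach the confocal. With DIAP1 they stay, including any that would have died for reasons unrelated to Syndecan. Some stem cell daughters are normally culled by apoptosis, and daughters inherit YFP and grow as they differentiate. Spared cells could therefore be labelled, large and irregular. DIAP1 also affects nonlethal caspase functions, including cytoskeletal regulation.

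That matters for the proposed comparison. Suppose the RNAi phenotype really did depend on apoptosis, while DIAP1 enlarged and distorted cells by itself. The combined group would still exceed the driver control, and I would wrongly conclude independence. None of the three groups could expose this, since lacZ balances transgene dose without reproducing DIAP1's effects.

Could the second transgene weaken the knockdown by sharing the driver? The lacZ balancing covers that. Incomplete inhibition could also leave the phenotype standing, but the caspase staining addresses it, and blind scoring with guts as replicates handles observer bias and correlated cells.

What remains is the cost of a fourth group. Sixty guts would give fifteen per genotype instead of twenty. Standard errors grow by the square root of twenty over fifteen, or about fifteen percent, which seems tolerable for a visible change in shape. I cannot say that DIAP1 alone will alter these cells, but I am confident the conclusion depends on knowing.

I would run four dose-balanced groups of fifteen, with five guts per group in each replicate: driver control, RNAi, DIAP1 alone, and RNAi plus DIAP1. Keeping your other methods, I would compare RNAi plus DIAP1 against DIAP1 alone, and estimate how that difference compares with RNAi against control. For each measurement, a similar effect in both backgrounds supports apoptosis independence, while a clearly reduced one suggests that apoptosis contributes.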